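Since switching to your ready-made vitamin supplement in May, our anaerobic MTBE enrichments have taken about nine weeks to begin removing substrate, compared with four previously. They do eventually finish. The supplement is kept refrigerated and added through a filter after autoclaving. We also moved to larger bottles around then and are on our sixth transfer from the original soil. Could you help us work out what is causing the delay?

My best guess is that each new bottle is starting with fewer active degraders, although the supplement can't be cleared yet because the changes overlapped. A longer lag followed by complete removal is typical of a smaller starting population. If you kept the same inoculum volume in larger bottles, that alone could add weeks. By the sixth transfer, you have also diluted out the soil, which supplied attachment surfaces, nutrients and organic matter. Try a 10 to 20% inoculum, including settled solids, taken while the parent is still removing MTBE.

The supplement is the next candidate. Anaerobic MTBE breakdown is thought to begin with a corrinoid-dependent demethylation, so compare the final B12 concentration with your old recipe. Around 50 µg/L is a reasonable level to try. Refrigeration and filtering after autoclaving are both right, but protect it from light too. Check the label for ethanol or another carrier that could be used ahead of MTBE, and send us the lot number so we can confirm the composition.

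The third possibility is oxygen, since larger bottles need longer flushing and the supplement may bring in some air. Flush your aliquot with nitrogen, scale the reductant to the new volume, and let the medium reduce overnight before inoculating.

To separate these, use one active parent to compare old and new vitamins in small and large bottles, in triplicate if possible, with the same inoculum percentage, MTBE concentration and headspace ratio. Add a set with 1 to 2% autoclaved original soil, and sterile controls. Measure MTBE and tert-butyl alcohol weekly, since the alcohol appearing is often the clearest early sign.

A delay that follows the vitamins or the bottle size identifies that cause. If everything is fast, it was probably the inoculum, and if only the soil bottles are fast, keep adding sterile soil. Should all remain slow, restart from your earliest surviving transfer, so keep those bottles and feed them now.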